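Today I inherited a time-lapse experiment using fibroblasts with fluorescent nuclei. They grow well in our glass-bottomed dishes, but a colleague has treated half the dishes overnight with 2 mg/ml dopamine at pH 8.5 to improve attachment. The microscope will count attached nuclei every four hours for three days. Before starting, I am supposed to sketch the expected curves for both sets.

My sketch needs crossing curves. Better attachment should put polydopamine ahead for about 12 hours, but touching it slows division, so bare glass should lead over 24–72 hours. Extrapolating from attachment would reverse the final ranking. Both counts should rise, with similar metabolic activity per cell. Finding free polydopamine harmless would not change my prediction, because the effect requires contact with the coating. I will plot coated counts divided by time-matched glass counts and check division with EdU. Findings vary between laboratories, so a pilot must establish whether our curves cross.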